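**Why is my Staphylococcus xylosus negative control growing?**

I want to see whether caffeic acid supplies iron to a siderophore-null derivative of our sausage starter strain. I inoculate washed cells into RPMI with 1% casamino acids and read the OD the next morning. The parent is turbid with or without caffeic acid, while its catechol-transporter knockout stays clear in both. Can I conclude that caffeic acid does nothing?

**Best answer:** Commercial casamino acids can bring their own catechol-like iron carriers, so your negative control may already hold a usable ligand. That would feed the parent, leave the knockout starving, and conceal any benefit from caffeic acid.

Leave out the caffeic acid and run both strains in plain and supplemented RPMI, each with and without roughly 20 µM FeCl₃. If the supplement favors the parent and iron evens things up, confirm by complementation. Then retest your compound in validated defined medium, adding purified amino acids if needed.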